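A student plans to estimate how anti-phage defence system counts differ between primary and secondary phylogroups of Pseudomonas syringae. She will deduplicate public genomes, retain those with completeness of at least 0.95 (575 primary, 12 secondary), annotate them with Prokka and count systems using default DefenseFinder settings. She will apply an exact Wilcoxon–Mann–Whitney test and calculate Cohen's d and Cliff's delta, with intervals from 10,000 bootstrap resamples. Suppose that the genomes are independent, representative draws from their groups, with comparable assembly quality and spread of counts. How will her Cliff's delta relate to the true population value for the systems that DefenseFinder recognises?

I picture a defence system travelling from a chromosome into her final table. It must survive assembly, have its genes called by Prokka and satisfy a DefenseFinder model. It could be lost at a contig break or on an unassembled plasmid, even in a genome scored as 95% complete. To shift Cliff's delta appreciably, though, those losses would have to reorder many primary-versus-secondary comparisons. With comparable assembly quality and the same pipeline, I expect occasional losses on both sides and little net effect. Systems that DefenseFinder does not know are left behind too, but they lie outside the quantity she is estimating.

The counts then become 575 × 12, or 6,900, pairwise comparisons. Delta is the fraction in which the primary genome has more systems minus the fraction in which it has fewer, with ties contributing zero. Could the unequal group sizes distort that? For independent, representative draws, each comparison has the population delta as its expectation, so their average does too. Neither imbalance nor ties introduce bias.

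Those comparisons do reuse just twelve secondary genomes, which limits precision. For similar distributions, the standard error is roughly the square root of 588 divided by three times 6,900, or about 0.17, and it shrinks when the groups are well separated. Ten thousand resamples cannot add information to those twelve genomes, and the bootstrap interval may be slightly too narrow.

I expect her Cliff's delta to be an essentially unbiased estimate of the true value for recognised systems, with no systematic inflation or shrinkage. Her particular estimate could easily fall 0.1 to 0.2 to either side, with a 95% interval of roughly ±0.3 for a small or moderate effect. She can proceed as planned, resampling within each group and reporting the interval alongside the estimate.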